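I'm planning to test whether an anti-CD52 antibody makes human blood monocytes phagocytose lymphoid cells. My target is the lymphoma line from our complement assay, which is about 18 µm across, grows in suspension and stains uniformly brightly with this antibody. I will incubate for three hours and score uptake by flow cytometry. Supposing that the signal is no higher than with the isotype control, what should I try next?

Most people would blame scarce antigen, but uniformly bright staining makes that a poor first guess.

I would look at what changed when the target moved between assays. Damaging a cell takes only access to its surface, whereas eating it takes enough membrane to wrap the whole thing. A target chosen for the first task may therefore fail at the second, however much antibody it carries. At 18 µm, your cells are bigger than the monocytes, so any error should be toward too little uptake, and you might abandon a working antibody.

For your line this is only a suspicion. It comes from HIV assays, in which infected CEM-NKr cells can go uneaten by primary monocytes, probably because of their bulk, while smaller primary CD4+ T cells are taken up with only 10–40% infected. Results differ between laboratories, but primary cells are the sensible default there.

So change the target before you raise the dose. Blood T cells carry CD52, so purify some by negative selection, confirm the staining and test them alongside the line. Coat 30,000 labeled targets for 30 minutes at 37°C, add 90,000 monocytes for three hours, and keep the isotype control. Image some positives to confirm that whole cells are inside. Uptake of T cells alone would show that the antibody works and the line is the obstacle, though it wouldn't prove that size is why.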